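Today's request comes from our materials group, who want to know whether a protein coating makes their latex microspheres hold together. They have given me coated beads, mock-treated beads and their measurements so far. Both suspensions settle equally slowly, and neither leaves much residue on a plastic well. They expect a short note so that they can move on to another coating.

These beads have barely been made to touch, so cohesion after packing remains open. I will pellet equal amounts in identical tubes, leave each pellet unbroken under its buffer, and roll them gently side by side. Sampling turbidity from the top will track release, whereas resuspending first would lose it. A smaller area under that curve in independent repeats means greater resistance, though packing or tube adhesion might contribute. I'm borrowing a lightly tested bacterial method, so I need a spin that lets control beads disperse gradually, and matching totals after final mixing.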